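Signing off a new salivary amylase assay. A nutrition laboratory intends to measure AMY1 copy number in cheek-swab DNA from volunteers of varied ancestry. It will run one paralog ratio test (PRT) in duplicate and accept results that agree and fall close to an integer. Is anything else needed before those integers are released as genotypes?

**Fault to look for.** A call can be clean, repeatable and one copy short. If a primer-site variant stops one copy from amplifying, the ratio lands on the next integer down in both wells. Neither acceptance rule catches this. The fault is documented for a pseudogene-based beta-defensin PRT in Europeans. That gives no error rate for your amylase primers, so they need their own check.

**Procedure.**

1. Pick about 50 samples with confident PRT calls. Include high counts, since undercounting is more common there.
2. Retype them by multiplex ligation-dependent probe amplification (MLPA), using several probes validated for the amylase repeat and a set of single-copy reference probes. This independent count is the essential step, because a copy missed at one site still registers at the others. Do not substitute single-marker quantitative PCR, which can also read low.
3. Run reference DNAs of known copy number in both assays, covering the range you expect.
4. Repeat every mismatch in both assays.

**If some samples stay lower by PRT.** The assay undercounts, although this comparison does not tell you why. Move all volunteers to multi-marker calls. Do not patch the old results by adding one, because you cannot tell from the PRT which are short.

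**If none stay lower.** A clean set of 50 still allows up to about 6% of calls to be low. Keep the PRT only if the project can accept that, and still report copies detected.

**If routine MLPA is beyond your means.** It needs more money, time and DNA. First try combining PRTs whose primer sites do not overlap, and check that combination against MLPA before depending on it.

**What to release.** Give a plain integer for MLPA calls or when several independent PRTs agree. Release everything else in the form "6 detected, 7 not excluded".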